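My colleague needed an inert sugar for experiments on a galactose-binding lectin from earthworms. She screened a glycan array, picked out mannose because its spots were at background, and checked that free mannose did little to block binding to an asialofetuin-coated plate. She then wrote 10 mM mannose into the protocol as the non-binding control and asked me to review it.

Confirming an array negative by competition is customary, but both tests miss a separate site that encloses the anomeric hydroxyl. Tethered mannose cannot enter it, and free mannose can fill it without displacing asialofetuin. Mannose might bind as strongly as galactose.

She should measure both free sugars by isothermal titration calorimetry, correcting for dilution and repeating flat runs at another temperature. Mannose qualifies only if its occupancy, [sugar]/(Kd + [sugar]), is small at 10 mM. A Kd near 1 mM would mean roughly 90% occupancy.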